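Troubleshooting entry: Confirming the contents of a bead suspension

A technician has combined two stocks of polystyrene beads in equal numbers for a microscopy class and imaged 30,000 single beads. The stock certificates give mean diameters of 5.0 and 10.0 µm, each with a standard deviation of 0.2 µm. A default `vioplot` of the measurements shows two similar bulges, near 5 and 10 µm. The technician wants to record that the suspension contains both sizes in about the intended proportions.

Accept the plot's two bulges and count the beads in the usual way.

A default violin becomes misleading when groups overlap closely. At a separation of around 2.5 within-group standard deviations, smoothing can fill the shallow valley between two real peaks and leave one bulge, even in a very large sample. Here the means differ by 5.0 µm and the spread is 0.2 µm, so the stocks are 25 standard deviations apart. The plot has already resolved them where the certificates say they belong. A formal test of modality or a sensitivity simulation would not change the decision.

Complete the record as follows.

1. Divide the measurements at 7.5 µm, midway between the certified means. With so wide a gap, the exact cutoff hardly matters.

2. Count the beads on each side and divide each count by 30,000. Use these fractions for the mixing ratio, since counts are more precise than widths read from a figure.

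3. Calculate the mean and standard deviation of each size class from the raw diameters. Smoothing broadens the drawn bulges, so their extent is not a measure of bead spread.

4. Compare the fractions with the intended half and half, and the diameters with the certificates, using the laboratory's normal tolerances.

5. Save the figure, noting that it was drawn with default `vioplot`, together with the cutoff, counts and summary statistics.

Record that the suspension shows two well-separated size classes near 5 and 10 µm, and give the measured percentage of each. If the values are within tolerance, label the suspension and release it for the class.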